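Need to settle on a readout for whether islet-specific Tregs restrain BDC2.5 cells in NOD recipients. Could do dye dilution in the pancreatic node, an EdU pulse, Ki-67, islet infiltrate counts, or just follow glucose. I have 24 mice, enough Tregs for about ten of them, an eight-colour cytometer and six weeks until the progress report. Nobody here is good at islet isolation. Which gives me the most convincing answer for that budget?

I'd use dye dilution with absolute responder counts in the pancreatic node and spleen, on two consecutive days. It takes about a week, needs no islet isolation, and lets you get two independent experiments from your Tregs.

- Use four mice for a responder-only pilot across days 3 to 5 to choose your days, probably 4 and 5. Then run two experiments, each with five Treg recipients and five controls, split to give five per group per day overall. Use age-matched, normoglycaemic females around six to eight weeks old.
- Sort naive CD4+CD25−CD62L+ BDC2.5 cells and label them as one batch with 5 µM CellTrace Violet. Give about 500,000 intravenously, with an equal number of Tregs one or two days beforehand for a head start. Endogenous antigen drives the response, so don't immunize.
- Mark responders with Thy1.1 or CD45.2 if available. Otherwise, label the Tregs with CellTrace Far Red and harvest before responders dilute into the host background.
- Use your eight colours for viability, CD4, the congenic marker or Treg dye, CellTrace Violet, Vβ4, Foxp3, CD44 and IFN-γ, after four hours of PMA and ionomycin with brefeldin A.
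- Take inguinal nodes as a non-draining control, add counting beads, and plot division index and responder number per mouse by site and day.

Choose your primary endpoint beforehand. I'd take division index on the later day, read alongside counts. Tregs may hold divided responders in the node, so an early harvest can show more division despite suppression. That's uncertain in NOD mice, but more divided cells in the node with fewer in the spleen would suggest it, whereas less division with lower counts at both sites supports suppression. Counts depend on recovering those tiny nodes completely, so practise the dissection during the pilot. IFN-γ is worth including because Tregs can curb effector function even when division barely changes.

EdU is better for asking who is cycling at a particular moment, and Ki-67 is a fallback if labelling fails, but neither records division history. Infiltrates can be scored on pancreas sections without isolating islets, although these harvests are early for that.

Glucose is the strongest readout if your claim is disease protection, but naive BDC2.5 cells don't reliably cause diabetes in intact NOD mice. I'd propose that as the follow-up in NOD.scid recipients, and report this result as suppression of priming.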